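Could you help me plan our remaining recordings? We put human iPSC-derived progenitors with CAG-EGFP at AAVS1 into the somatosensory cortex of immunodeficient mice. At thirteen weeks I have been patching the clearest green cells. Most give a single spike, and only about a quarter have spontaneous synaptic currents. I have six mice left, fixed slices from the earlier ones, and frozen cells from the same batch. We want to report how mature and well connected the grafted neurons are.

Reporting that a quarter of the grafted neurons receive input could sell your graft short. EGFP can be silenced as progenitors become neurons, even at AAVS1, so your clearest cells may be the least mature. Support for this is qualitative, and the size of the bias has to be measured in your own material.

1. Start with the fixed slices, which will tell you most. Stain for STEM121 or human nuclear antigen together with MAP2 or NeuN. Include SOX2 and DCX on adjacent sections.

2. Select human neurons with the green channel switched off, then reveal it and grade them as bright, dim or negative. Use native EGFP calibrated against live slices, since anti-GFP shows cells you would miss at the rig. For each mouse, calculate f, the fraction you could have targeted.

3. Compare visibility in mature and immature cells, adding earlier time points if you have them. If mature cells are harder to see, your sample is skewed.

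4. Put bounds on your result. The overall proportion with input is p = f × v + (1 − f) × u, with v for visible neurons and u for invisible ones. Your v is about 0.25. If f turned out to be 0.4, letting u run from zero to one would give 10% to 70%, before sampling error.

5. Use the remaining mice to measure u. Patch dark cells within the graft as well as dim and bright ones. Fill each with a red dye, log its brightness and whether it lies in the core or among host cells, and stain to confirm that it is a human neuron.

6. Thaw a vial, check that nearly all cells start out green, and watch for fading during differentiation.

If nearly all human neurons prove visible, your estimate holds. Otherwise, describe the existing data as coming from EGFP-positive cells and say that more mature neurons may have been missed. Dark cells are not necessarily mature, since human neurons develop slowly, and spontaneous currents cannot separate host input from graft input.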